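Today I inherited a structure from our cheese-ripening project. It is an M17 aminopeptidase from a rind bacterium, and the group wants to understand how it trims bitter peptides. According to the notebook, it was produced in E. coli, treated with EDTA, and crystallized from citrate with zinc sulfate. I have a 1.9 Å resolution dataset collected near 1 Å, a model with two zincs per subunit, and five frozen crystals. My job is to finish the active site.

What actually supports zinc here? I have only the recipe and a model that fits. These enzymes can carry manganese out of E. coli and hold it at both sites despite chelation and added zinc. That rests on few observations, so I cannot guess the odds and need a measurement.

More refinement will not supply it. Manganese has 23 electrons to zinc's 28 as a divalent ion, so it would resemble zinc at roughly 80 percent occupancy, which I would happily blame on citrate. Restraints could hide its slightly longer bonds, and it also gives a good anomalous peak near 1 Å.

I will start by back-soaking a crystal to remove free zinc and recording its X-ray fluorescence. The lines to watch are 5.90 keV for manganese and 8.64 keV for zinc.

The essential experiment comes next. Zinc's edge is at 1.283 Å, so I will measure that one crystal at both 0.98 and 1.305 Å without merging Friedel mates. Both anomalous difference maps get refined model phases and an identical resolution cutoff, with any sulfur peaks serving to calibrate the noise.

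Peak height roughly follows occupancy times f″. On moving to the longer wavelength, zinc's f″ drops from 2.5 to 0.5 electrons, whereas manganese's climbs from 1.3 to 2.1. I am therefore looking for a ratio near 0.2 or 1.6 at each site, and a middling value could mean both metals. A rise would also fit iron, cobalt, nickel, or copper, so the spectrum must agree. If it leaves a choice, I will bracket more edges, starting with manganese at 1.896 Å.

Only then will I finalize the model, using the right scattering factors and oxygen distances of 2.15–2.2 Å for manganese or 2.0–2.1 Å for zinc. Citrate can drain either site, so each gets its own occupancy. I want featureless difference density and metal B-factors close to their ligands'. None of this will prove which metal works in the cheese.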